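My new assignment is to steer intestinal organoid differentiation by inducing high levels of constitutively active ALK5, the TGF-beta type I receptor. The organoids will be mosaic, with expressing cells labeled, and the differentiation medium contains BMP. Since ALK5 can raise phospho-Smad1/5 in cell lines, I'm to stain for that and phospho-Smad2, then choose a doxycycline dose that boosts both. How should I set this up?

The phospho-Smad1/5 in each nucleus will come from the response to medium BMP, altered in either direction by induction. I can't assume the inputs add. Activated Baboon, the fly counterpart, increases phospho-Mad in Mad-overexpressing cells while eliminating its gradient in the wing pouch. Should ALK5 do something comparable here, I might credit a fate change to added TGF-beta signaling while overlooking lost BMP signaling.

So the first measurement belongs in regions that normally stain strongly. At each dose I'll take the ratio of labeled cells to unlabeled neighbors and compare it with doxycycline-treated mosaics carrying only the transactivator and label, stained together. BMP type I receptor knockdown gives me a reference for loss. If the ratio drops, that dose also inhibits BMP signaling.

Dim cells wouldn't tell me whether ALK5 can phosphorylate Smad1/5 here. For that I'll deplete its preferred substrates, Smad2/3, with and without induction, then repeat with the BMP receptors knocked down to see whether any gain survives.

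I'll run the ratio series first and reject doses that lower the existing signal.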